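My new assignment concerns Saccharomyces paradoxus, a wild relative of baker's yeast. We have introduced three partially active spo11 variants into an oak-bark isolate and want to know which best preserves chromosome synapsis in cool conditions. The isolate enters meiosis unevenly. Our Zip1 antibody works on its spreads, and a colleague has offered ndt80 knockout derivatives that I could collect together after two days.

I would risk ranking the variants by how much they profit from waiting. In baker's yeast, prolonged ndt80 arrest makes synapsis common in some severe spo11 mutants yet scarcely helps others. I cannot assume this species is exempt, although only a parallel arrested set would tell me.

I will keep NDT80 functional, confirm that Red1 staining works here, and sample each variant at peak prophase at one temperature. My measure will be the share of Red1-positive nuclei showing at least two Zip1 lines, from 100 or more nuclei each.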